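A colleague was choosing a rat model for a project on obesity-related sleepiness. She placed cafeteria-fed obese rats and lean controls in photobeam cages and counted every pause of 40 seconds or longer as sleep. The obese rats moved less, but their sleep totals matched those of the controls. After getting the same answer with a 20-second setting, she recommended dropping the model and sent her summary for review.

Rejecting the model is premature. In diet-induced obese mice, this scoring can hide excess sleep that EEG detects, whether the threshold is 20, 30, 40 or 50 seconds. Diet can also alter sleep without altering movement correspondingly. She should report her counts as locomotor activity and base the decision on EEG/EMG in both groups. The evidence comes from mice, so the failure is only a risk in rats. Running the beams alongside EEG would let her check whether beam-scored sleep minus EEG sleep differs between obese and lean animals.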